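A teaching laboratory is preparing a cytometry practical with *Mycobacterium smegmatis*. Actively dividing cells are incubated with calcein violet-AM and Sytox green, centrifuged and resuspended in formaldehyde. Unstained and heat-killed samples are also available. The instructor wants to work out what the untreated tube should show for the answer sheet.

An unstained cell's green signal is autofluorescence. A stained live cell's signal is autofluorescence plus background Sytox. A cutoff fitted to the first can therefore reject the second, so the Sytox boundary must surround the stained live cluster.

The reported live fraction equals the healthy fraction × the fraction loading calcein × the fraction staying correctly stained after fixation × the fraction gated. Both middle factors are near one in *M. tuberculosis*, so proper gating gives 90–95% calcein-only and 0–5% Sytox-only. Readings of 60–70% suggest clipped gates or ageing, double-positive cells. Confirm this borrowed expectation with fresh *M. smegmatis* before class.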